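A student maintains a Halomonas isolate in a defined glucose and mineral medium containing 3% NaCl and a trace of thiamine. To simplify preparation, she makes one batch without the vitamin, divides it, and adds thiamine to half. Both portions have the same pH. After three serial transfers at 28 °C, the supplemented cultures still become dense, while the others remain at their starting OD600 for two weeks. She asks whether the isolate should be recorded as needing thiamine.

Add thiamine back and see whether growth returns, because restoration is what establishes a nutrient requirement. Divide freshly depleted cells between replicate tubes with and without the vitamin, starting at OD600 0.05. Keep NaCl at 3%, read against sterile medium, and follow the cultures until those that grow reach stationary phase.

More caution is needed when a strain stops growing after a change of base medium. The salt requirement of Halomonas depends on that base, so an isolate moved from Marine Broth into LB can fail at its accustomed NaCl concentration and recover with extra NaCl alone. In that situation, salt should be varied before any nutrient is blamed.

Here, however, both portions came from one batch. Their base, salinity and pH are the same, and the supplemented cultures show that 3% NaCl is adequate in this recipe. A salt series is unnecessary, and the ordinary interpretation stands. If adding thiamine restores growth that persists on subculture, the student should record a thiamine requirement in this medium and keep the vitamin in her recipe.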